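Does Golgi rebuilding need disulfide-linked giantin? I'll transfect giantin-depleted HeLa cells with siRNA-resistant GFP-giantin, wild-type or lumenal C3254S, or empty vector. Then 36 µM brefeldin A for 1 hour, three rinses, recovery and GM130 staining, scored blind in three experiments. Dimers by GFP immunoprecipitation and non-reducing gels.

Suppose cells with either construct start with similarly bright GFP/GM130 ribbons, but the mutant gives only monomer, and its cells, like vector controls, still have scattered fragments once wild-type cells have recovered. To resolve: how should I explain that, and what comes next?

Before treatment, newly made giantin must insert its tail anchor and reach the Golgi. A substitution beside that anchor could disturb targeting, but explaining a vector-like phenotype this way would require a large loss of Golgi protein. Similarly bright GFP/GM130 ribbons argue directly against both that and poor expression.

Within minutes of brefeldin A addition, COPI leaves the membranes, and over the hour most Golgi membrane merges with the ER while GM130 remains in scattered remnants. After rinsing, export resumes and fragments gather and join. Residual drug could stall this, but identically rinsed wild-type cells recover, so it is an unlikely explanation. The mutant does have to make this return journey, however, and could fail either in reaching the fragments or in joining them. Either would be a real rebuilding defect.

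At lysis, free cysteines can form disulfides that were absent in the cell. An artefact accounting for all the wild-type dimer is unlikely for a cysteine already exposed to the oxidising lumen, and N-ethylmaleimide before and during lysis would exclude it.

The best explanation is that Cys3254-dependent disulfide linkage of giantin is needed for timely Golgi reassembly, although it is dispensable for initial targeting and a normal-looking resting ribbon. Monomer on an SDS gel still allows noncovalent association in cells. Next should come a longer washout series following GFP with GM130 and an ER marker, to distinguish delay from arrest and failed return from failed joining. Rescue by an independently engineered dimerising link would then test whether linkage itself is the missing function.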